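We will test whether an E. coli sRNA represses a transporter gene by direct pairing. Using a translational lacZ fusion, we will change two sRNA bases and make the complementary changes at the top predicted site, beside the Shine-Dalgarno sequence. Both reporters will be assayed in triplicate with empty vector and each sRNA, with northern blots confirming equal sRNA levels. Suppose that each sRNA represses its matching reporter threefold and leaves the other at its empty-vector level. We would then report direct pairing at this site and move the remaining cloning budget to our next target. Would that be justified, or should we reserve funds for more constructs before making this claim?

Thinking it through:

The main alternative to pairing is that the sRNA acts indirectly, through another regulator or by competing for Hfq. That could explain repression of the wild-type reporter, and even its loss when the sRNA is mutated. It would hardly explain why the mutant sRNA gains repression specifically on the reporter carrying complementary changes, while the wild-type sRNA loses it.

Next I would wonder about mutating beside the Shine-Dalgarno sequence, which could alter basal translation or local structure. But you compare each reporter with its own empty-vector level, and the mutant reporter still shows threefold repression by its partner, so it is both measurable and regulatable. Likewise, the mutant sRNA cannot simply be unstable or inactive, since the northerns show equal levels and it represses its matching target.

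Could a second site be contributing? If another site were sufficient for repression, I would expect the wild-type sRNA to retain some effect on the mutant reporter. Complete loss in both mismatched combinations argues against that within your fusion. Additional supporting contacts remain possible, but they wouldn't undermine pairing at this site. Two bases might have been too few to disrupt the duplex, but your supposed result rules that out too.

The fusion doesn't establish how much regulation occurs at native expression levels, or whether translation is blocked before the message decays, but you aren't claiming either. With triplicates that clearly separate threefold repression from none, I would be very confident in this reading. Reporting direct pairing at this site would be justified, and you can move the remaining budget to the next target.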